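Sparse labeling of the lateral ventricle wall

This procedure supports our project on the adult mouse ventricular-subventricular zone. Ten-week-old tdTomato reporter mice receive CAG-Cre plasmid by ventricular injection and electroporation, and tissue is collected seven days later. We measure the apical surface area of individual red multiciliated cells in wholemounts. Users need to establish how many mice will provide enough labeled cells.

1. Confirm the target cell. Adult ventricular electroporation fails when labeled neurospheres are wanted, because it mainly reaches the ependymal layer. Our multiciliated cells belong to that layer, so the route suits this project.
2. Electroporate about three mice as usual, since a pilot establishes your own yield.
3. Stain for cilia and cell junctions, so that you can identify and outline each red cell.
4. Divide the cells required by the usable cells per mouse and round up. Include enough animals for replication, because cells from one mouse are not independent.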